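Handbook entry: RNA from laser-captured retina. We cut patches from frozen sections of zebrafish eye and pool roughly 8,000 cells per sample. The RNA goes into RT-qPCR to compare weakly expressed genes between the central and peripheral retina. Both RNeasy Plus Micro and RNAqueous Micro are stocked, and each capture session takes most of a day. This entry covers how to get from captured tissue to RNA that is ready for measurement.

1. Extract with RNeasy Plus Micro, including its gDNA Eliminator column. At low input, this column alone removes nearly all genomic DNA. RNAqueous Micro's DNase sounds more thorough, but leaves more, and some can survive another digest. Leftover DNA inflates expression estimates.

2. Pilot with spare captures, because that ranking rests on limited work with whole embryos. Make about five preparations with the removal step and five without. Treat half of each eluate with a heat-labile double-strand-specific DNase, which needs no cleanup.

3. Run qPCR on 2 ng of each RNA without reverse transcription, alongside no-template controls. Target a multicopy repeat and a reference gene whose primers amplify genomic DNA. The repeat's many copies expose residue that the gene misses.

4. Estimate the fraction remaining within each assay as 2^(Cq untreated − Cq treated), which shows what each treatment achieves.

5. If only the repeat amplifies, and weakly, further digestion is optional. If the gene also amplifies, digest and retest.

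6. Repeat the pilot when tissue or input changes, since larger loads may saturate the column.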